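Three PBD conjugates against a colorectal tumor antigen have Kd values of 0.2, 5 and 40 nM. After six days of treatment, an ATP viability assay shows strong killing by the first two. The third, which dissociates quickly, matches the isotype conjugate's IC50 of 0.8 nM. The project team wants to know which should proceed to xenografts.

Background killing takes over near 0.8 nM. Occupancy there, C/(C + Kd), is 80% for the tightest binder but only 2% for the weakest, ignoring avidity. Thus the third conjugate's negative result is uninformative, and any selectivity gate would discard it. Yet it could win in vivo by escaping perivascular trapping and target-mediated clearance.

Advance all three if they bind specifically and internalize. Choose in isotype-controlled xenografts, reducing doses threefold until candidates separate, with six to seven weeks to expose regrowth and at least three weeks of blood sampling to expose late clearance.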